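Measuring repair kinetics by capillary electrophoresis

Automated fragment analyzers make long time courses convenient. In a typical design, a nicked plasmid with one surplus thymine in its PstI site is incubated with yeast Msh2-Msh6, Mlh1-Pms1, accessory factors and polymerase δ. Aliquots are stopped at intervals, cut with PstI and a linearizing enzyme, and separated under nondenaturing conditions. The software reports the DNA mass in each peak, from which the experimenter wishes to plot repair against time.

Sharp peaks establish a fragment's size but cannot reveal its origin. At an uncorrected +T site, PstI still cuts the strand lacking the insertion. An Mlh1-Pms1 nick within roughly five nucleotides on the partner strand then usually yields the same peaks as repair. A zero-time sample or an endonuclease-free blank misses this contribution, because neither has accumulated those nicks.

Run a parallel time course from which only the polymerase is withheld. Msh2-Msh6 and the rest of the incision machinery must remain, in identical buffer. For each aliquot, divide the fragment mass by the combined mass of fragments and full-length linear DNA, and multiply by 100. Plot both series and their difference, which approximates synthesis-dependent repair. The correction matters most where repair is weak, and it may be smaller without manganese or with Exo1.

A series lacking Msh2-Msh6 is unsuitable for subtraction for a further reason. Polymerase δ can restore the site by strand displacement, which may increase when the complex is absent. Demonstrate mispair dependence by substituting Msh2-Msh6(F337A), which holds displacement down despite defective mispair binding.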